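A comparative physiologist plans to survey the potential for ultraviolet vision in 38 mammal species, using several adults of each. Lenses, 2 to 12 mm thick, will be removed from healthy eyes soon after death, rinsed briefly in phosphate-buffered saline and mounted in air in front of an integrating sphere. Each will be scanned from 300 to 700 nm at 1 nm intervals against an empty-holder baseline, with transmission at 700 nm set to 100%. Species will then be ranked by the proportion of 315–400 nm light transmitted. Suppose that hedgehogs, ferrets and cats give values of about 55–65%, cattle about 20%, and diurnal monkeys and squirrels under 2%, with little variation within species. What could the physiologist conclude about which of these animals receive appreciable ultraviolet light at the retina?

Let's draw the filters in order: cornea, aqueous humour, lens and vitreous. Their transmissions multiply, so a lens passing under 2% settles the matter for monkeys and squirrels. For the others, we need to ask whether something else blocks what the lens lets through.

The cornea absorbs strongly below about 300 nm, but passes roughly 60–80% across much of 315–400 nm. The humours are mostly water with little protein, and their ascorbate absorbs mainly below this band. To bring a 60% lens down to 2%, these tissues together would have to pass only about 3%. If we allow them a more realistic 50–80%, we get roughly 30–50% overall for cats, ferrets and hedgehogs, and 10–16% for cattle. The groups stay well apart.

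Next we can consider the sixfold range in thickness. Thicker lenses absorb and scatter more, but that is a real loss in the living eye, so we shouldn't correct it away. The sphere collects light spread by focusing, and normalising at 700 nm removes most reflection loss. Residual errors of several percentage points wouldn't close these gaps, and a brief rinse is too short to extract much pigment from an intact lens.

We can therefore conclude that hedgehogs, ferrets and cats very likely receive substantial UVA at the retina, cattle a smaller but appreciable amount, and these monkeys and squirrels almost none. The lens percentages are upper estimates for the whole eye. They establish the potential for ultraviolet sensitivity, while showing that the animals use it would take retinal or behavioural tests.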